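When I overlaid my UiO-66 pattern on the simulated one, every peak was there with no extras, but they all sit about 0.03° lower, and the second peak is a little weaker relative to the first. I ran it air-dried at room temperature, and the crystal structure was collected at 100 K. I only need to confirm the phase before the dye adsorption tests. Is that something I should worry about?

No, that pattern confirms UiO-66, and you can go ahead with the dye tests.

A uniform 0.03° offset is routine and usually comes from sample height or the instrument zero. Less than a tenth of a millimeter in height is enough to cause it. A real difference in cell size, from temperature or pore contents, would give a shift that grows with angle. The slightly weaker second peak is also normal, because low-angle intensities are sensitive to water and solvent in the pores, which simulations often omit. Neither needs a rescan.

For the adsorption work, a few things will make the numbers more reliable:

1. Exchange any residual DMF with methanol or ethanol, then dry under vacuum at about 120 °C overnight before weighing, since air-dried powder carries considerable solvent mass.
2. Record the pH and avoid phosphate buffers and strongly basic solutions, which attack the framework.
3. Run a dye blank without MOF, and centrifuge your aliquots, because syringe filters can adsorb dye.

Keep today's pattern to compare with the solid recovered after adsorption.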